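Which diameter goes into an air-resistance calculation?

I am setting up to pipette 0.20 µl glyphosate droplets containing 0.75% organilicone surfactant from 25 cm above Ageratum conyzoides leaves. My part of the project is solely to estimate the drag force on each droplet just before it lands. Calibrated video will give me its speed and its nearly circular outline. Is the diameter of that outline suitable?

Best answer: Yes. Imaged diameter becomes a concern when you divide spread width by it to judge coverage. With glyphosate pipetted onto these hairy leaves, extra organilicone lowers that ratio even as wetted area grows, seemingly because bubbles swell the droplets.

You only want drag, and the passing air meets the outer surface regardless of what lies inside. Calculate frontal area as A = πD²/4, then force as ½ρv²CA, where ρ is air density, v is speed and C is the sphere drag coefficient at your Reynolds number. Use the imaged diameter for D throughout.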